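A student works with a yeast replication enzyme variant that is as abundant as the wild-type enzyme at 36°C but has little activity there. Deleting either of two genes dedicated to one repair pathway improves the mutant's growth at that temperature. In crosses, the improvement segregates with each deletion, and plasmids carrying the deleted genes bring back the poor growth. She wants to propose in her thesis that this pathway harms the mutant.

**Question 1. When must protein measurement precede interpreting a rescue?**

It must when the conditional protein might be depleted by heat. Better growth could then reflect regained protein, possibly through suppressors arising separately in several isolates.

**Question 2. Does that concern apply here?**

No. Her enzyme remains at wild-type abundance at 36°C, so there is no shortage to reverse. The ordinary genetic tests decide the matter.

**Question 3. What should she conclude?**

She can propose the pathway role as planned. Two deletions agree, rescue follows each through crosses, and complementation reverses it.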